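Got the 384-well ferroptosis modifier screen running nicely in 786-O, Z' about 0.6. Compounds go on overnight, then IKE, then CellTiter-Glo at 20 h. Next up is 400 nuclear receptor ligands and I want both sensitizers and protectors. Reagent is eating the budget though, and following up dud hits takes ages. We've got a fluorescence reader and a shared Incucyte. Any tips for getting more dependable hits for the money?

I'd switch the primary screen to resazurin, spend the savings on replicates, and confirm hits on the Incucyte.

1. Try resazurin at about 44 µM for the last 2 to 4 hours. Compare it with CellTiter-Glo on sister plates and switch if Z' stays above 0.5. Otherwise, validate CellTiter-Glo at half or a quarter of your usual volume.
2. Run three arms: no IKE to expose toxicity and growth effects, roughly 20 to 30% kill for sensitizers, and 80 to 90% for protectors. Titrate IKE just beforehand at the same seeding density and serum lot, since both shift sensitivity.
3. Screen at about 1 µM on two separate days, which takes roughly 12 plates. Add 10 µM if affordable, expecting more off-target hits.
4. Put DMSO and 1 µM ferrostatin-1 controls on every plate, avoid the edges, and normalize each ligand to its own no-IKE value.
5. Retest repeat hits as dose responses with SYTOX Green on the Incucyte, which exposes metabolic artifacts. Image every two hours until most IKE-only cells are dead, and compare at each time. Sensitized killing should be rescued by ferrostatin-1.
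6. Include a few glucocorticoids in that run even if they scored as inactive. With cystine import blocked, dexamethasone can sensitize early and protect later, probably by lowering first glutathione and then labile iron, so a 20 h read could miss or mislabel it. This may not hold in 786-O, but if the curves cross, retest that class early and late.

Prioritize receptors hit by several unrelated ligands, especially when antagonists do the opposite. Many lipophilic ligands, particularly phenolic estrogens and some retinoids, protect by trapping radicals directly. Adding protectors at the same time as RSL3 in a short assay helps flag these, since receptor-driven protection usually needs the pretreatment.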